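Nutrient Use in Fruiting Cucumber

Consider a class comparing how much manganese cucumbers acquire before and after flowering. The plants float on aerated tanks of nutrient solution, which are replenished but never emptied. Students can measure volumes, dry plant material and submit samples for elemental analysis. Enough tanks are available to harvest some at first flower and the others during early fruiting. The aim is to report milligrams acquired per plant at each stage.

Base this comparison on harvested tissue. Although the fall in a tank's dissolved inventory approximates uptake for most nutrients, the share of depleted manganese not found in plants ranges from none to over half. It can also change with growth stage, so faster depletion during fruiting need not mean greater demand. Chelation and a pH of 5.8 offer no guarantee. The cause remains uncertain, and each stage needs its own budget.

1. Analyze the freshly mixed solution. Add up concentration times volume for the initial fill, every refill and all pH-control additions.
2. Dry, weigh and analyze spare transplants to establish their starting content.
3. At each harvest, divide whole plants into young leaves, mature leaves, stems, roots and any flowers and fruit. Include prunings. Dry, weigh and analyze each fraction separately, because no single tissue represents the plant.
4. Multiply each fraction's dry mass (kg) by its concentration (mg/kg) and sum the products. Subtract the starting content to obtain cumulative uptake. The difference per plant between harvests estimates uptake during fruiting.
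5. Measure the remaining solution. For manganese and several other elements, calculate each tank's recovery as (uptake + final concentration × final volume) / total input.
6. Compare the recoveries. When most lie between 90 and 110% but manganese is low, record its deficit as unaccounted for. When all deviate together, recheck volumes and drying. When one exceeds 110%, look for an excess in the fresh solution.

Assign to roots only the manganese measured in them, since a large deficit can coexist with modest root content. Analyzing an acid rinse of the tank surfaces may help trace the rest.

A class unable to analyze tissue should present depletion as an upper limit for each stage. No fixed correction is justified, and two upper limits cannot establish which stage had greater uptake.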